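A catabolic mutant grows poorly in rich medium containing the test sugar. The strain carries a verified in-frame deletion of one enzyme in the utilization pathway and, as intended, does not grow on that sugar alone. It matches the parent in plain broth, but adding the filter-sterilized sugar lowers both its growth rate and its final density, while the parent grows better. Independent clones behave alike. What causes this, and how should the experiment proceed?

The likeliest cause is buildup of a toxic intermediate, usually a sugar phosphate. The mutant still imports the sugar and processes it as far as the block, so its defect reflects poisoning as well as lost nutrition.

- Confirm this by adding 0.01 to 0.2% sugar to cells growing on glycerol, which should slow or stall. Avoid glucose, which can suppress uptake.
- Complement the deletion, which should restore growth.
- Delete the transporter or upstream kinase in the mutant. This should relieve inhibition without restoring growth on the sugar.

To measure the pathway's nutritional value, use a whole-pathway deletion, checking that the sugar neither feeds nor inhibits it. Deleting only the transporter may let another uptake system supply the remaining enzymes. If you keep the present strain, seek a sugar concentration that spares it but benefits the parent, or report the inhibition separately. Prepare inocula without the sugar and keep assays short, because suppressors take over quickly.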